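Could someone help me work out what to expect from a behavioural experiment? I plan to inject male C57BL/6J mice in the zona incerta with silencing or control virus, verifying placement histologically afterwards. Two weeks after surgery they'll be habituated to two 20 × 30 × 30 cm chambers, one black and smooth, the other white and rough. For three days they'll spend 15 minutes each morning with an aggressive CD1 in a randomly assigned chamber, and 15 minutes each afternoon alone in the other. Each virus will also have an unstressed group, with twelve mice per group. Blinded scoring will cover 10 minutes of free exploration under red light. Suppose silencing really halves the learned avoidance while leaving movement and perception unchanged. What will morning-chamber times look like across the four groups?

We have 600 seconds to divide between two chambers, so indifference sits at about 300. Three sessions with an aggressive CD1 should produce clear avoidance, and as a rough working figure we can give it 120 seconds.

Could a liking for black walls or one floor compete with that? Suppose it is worth 60 seconds. Because we assign the morning chamber randomly, it adds time for some mice and subtracts it for others. A six-to-six split cancels it, and even eight-to-four shifts the group mean by only about 20 seconds, against a silencing effect of 60. Red light should also mute the colour contrast while leaving texture as a cue. So preference mainly adds scatter, and would have to be both strong and unevenly allocated to change the pattern.

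Could we run out of scale? If defeated mice sat near zero, halving their aversion might barely show. But mice keep exploring during ten minutes without an aggressor, so we should probably stay well above that floor.

We therefore expect both unstressed groups near 300 seconds, stressed controls lowest at roughly 180, and stressed silenced mice halfway between at roughly 240. The actual depth of avoidance may differ, but the silenced deficit should be about half the control deficit, each measured against its own unstressed group. That is a stress-by-virus interaction, although with an individual spread of perhaps 60 seconds, twelve mice per group will show overall avoidance more convincingly than its halving.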